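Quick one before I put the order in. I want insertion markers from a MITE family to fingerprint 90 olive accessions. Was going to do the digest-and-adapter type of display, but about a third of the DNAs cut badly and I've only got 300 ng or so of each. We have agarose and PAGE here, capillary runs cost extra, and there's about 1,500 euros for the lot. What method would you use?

I'd use inter-MITE PCR, which amplifies between neighbouring elements with outward-facing primers. It needs no digestion and little DNA, whereas partial digestion would give you false polymorphisms in a display. It does need an abundant family, so order just primers and polymerase for now.

1. Design four to six primers from conserved regions near the element ends, checking their abundance against an olive assembly.
2. Try them singly and in pairs on eight accessions, including some poor cutters. Start with 10 ng in 15 to 20 µl, 35 cycles, a 50 to 60°C annealing gradient and two-minute extensions. Use your most plentiful DNA for the gradient.
3. For stubborn samples, dilute fivefold and add BSA to 0.4 µg/µl, since the phenolics or polysaccharides that block digestion can also inhibit PCR.
4. Screen on agarose, then run the best three or four combinations on all 90 using silver-stained PAGE. Repeat 10 to 15 accessions and score only reproducible bands.

That should use under 100 ng of most samples and fit your budget without capillary runs.

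If you get too few bands, pair a MITE primer with an anchored microsatellite primer, or with a degenerate walker sharing its 5' tail (palindromic sequence-targeted PCR, 30 ng per reaction). For the latter, run 20 linear cycles at 72°C and only one to three annealing at 60°C, then reamplify on the tail. Bands should be junctions, since background needs two inefficient walker priming events, but check in olive with single-primer controls.

Primers flanking individual insertions are better if you need codominant markers, but take more development. If the real aim is matching accessions to named cultivars, use standard olive SSRs instead.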